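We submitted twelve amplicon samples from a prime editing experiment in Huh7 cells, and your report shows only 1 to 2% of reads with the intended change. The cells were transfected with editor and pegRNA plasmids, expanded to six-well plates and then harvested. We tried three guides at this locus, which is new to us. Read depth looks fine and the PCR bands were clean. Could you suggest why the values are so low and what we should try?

The likeliest cause is low delivery, since Huh7 cells often transfect modestly and untransfected cells can take over during expansion if transfection stresses the others. Weak pegRNAs and mismatch repair are next. Sequencing is an unlikely culprit, though an untreated sample is needed to confirm that 1 to 2% exceeds background.

To distinguish these, include a GFP plasmid and test your guides and a validated pegRNA, such as one for HEK3, in both Huh7 and HEK293T. Harvest at 72 hours and again after expansion to check for loss of edited cells.

If the control is poor only in Huh7, sort GFP-positive cells or try electroporation. If editing falls with expansion, try a gentler reagent or a selectable editor. If your guides fail in both lines, screen primer binding sites of 10 to 15 nucleotides with several template lengths, using epegRNAs and a nicking guide. If only your guides struggle in Huh7, check for target variants and try PEmax with MLH1dn.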